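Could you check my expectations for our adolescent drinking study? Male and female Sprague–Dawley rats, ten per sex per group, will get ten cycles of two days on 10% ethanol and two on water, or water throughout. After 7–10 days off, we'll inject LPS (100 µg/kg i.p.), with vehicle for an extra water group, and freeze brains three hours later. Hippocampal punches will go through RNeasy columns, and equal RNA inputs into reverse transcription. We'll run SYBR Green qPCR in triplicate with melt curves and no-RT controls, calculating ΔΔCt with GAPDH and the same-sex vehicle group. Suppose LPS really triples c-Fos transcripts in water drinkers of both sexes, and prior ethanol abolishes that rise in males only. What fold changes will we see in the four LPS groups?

Every fold change here rests on GAPDH as the only reference gene, so any treatment effect on GAPDH would appear as an opposite change in c-Fos. Inflammation can increase glycolytic gene expression in activated immune cells, which makes this worth sizing up.

To erase a threefold induction, GAPDH would itself have to triple across the whole punch, a shift of about 1.6 cycles. That is implausible three hours after a modest peripheral LPS dose, in tissue where most GAPDH RNA comes from neurons and astrocytes. A large ethanol effect persisting after 7–10 days off is also unlikely. Even a 20% rise in GAPDH would only turn 3 into 2.5, leaving the pattern clear. Because you are loading equal amounts of RNA, your raw GAPDH Ct values would also show any substantial shift.

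You should therefore see about 3-fold in water-drinking males, about 3-fold in water-drinking females, about 1-fold in ethanol-exposed males and about 3-fold in ethanol-exposed females, each relative to the same-sex vehicle group. With amplification efficiencies near 100%, these correspond to ΔΔCt values of about −1.6 in the three responding groups and about zero in the ethanol-exposed males. The value of 1 in those males means that c-Fos sits at the vehicle level, which already includes any effect of handling and injection.

Individual rats will scatter around these values, so run the statistics on the ΔΔCt scale and convert to fold changes for display. The male-specific loss is tested by the sex-by-ethanol interaction among the four LPS groups.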